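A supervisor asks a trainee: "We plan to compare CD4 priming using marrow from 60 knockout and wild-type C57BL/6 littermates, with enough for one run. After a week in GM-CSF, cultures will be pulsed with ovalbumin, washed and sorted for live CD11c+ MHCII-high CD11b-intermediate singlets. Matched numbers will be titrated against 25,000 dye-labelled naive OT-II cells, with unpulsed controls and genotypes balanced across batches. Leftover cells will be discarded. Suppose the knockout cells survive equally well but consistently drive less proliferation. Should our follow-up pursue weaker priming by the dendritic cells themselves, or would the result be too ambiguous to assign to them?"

The first concern is that GM-CSF marrow cultures contain both macrophages and dendritic cells, and both express CD11c. A knockout that shifted their proportions could look like a priming defect in a bulk assay. Here, though, the MHCII-high, CD11b-intermediate gate selects the dendritic cell fraction, and matching sorted numbers removes differences in yield. Some heterogeneity will remain, but modest macrophage contamination is an unlikely explanation for a consistent shift across the titration.

Because the pulse precedes the sort, neighbouring macrophages could compete for ovalbumin or influence maturation. Soluble ovalbumin is normally supplied in large excess, so depletion is unlikely, and washing and sorting remove most free antigen, secreted factors and bystanders before the T cells arrive. Earlier conditioning by those neighbours remains possible, but it would explain how the dendritic cells became weaker stimulators. Likewise, poorer uptake, processing or costimulation would be mechanisms for the follow-up to distinguish.

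The other explanations are well covered. Survival is equal by your premise, littermates limit background differences, and balanced batches keep genotype separate from handling. The responders are naive OT-II cells in both arms, so they do not carry the knockout. Dye dilution measures their division directly, and unpulsed controls reveal antigen-independent proliferation. Having only one run makes it tempting to bank the leftovers, but this conclusion does not depend on any further measurement of them.

I would run the experiment as planned and, given that result, pursue weaker priming by the dendritic cells themselves. There is little risk of assigning the effect to the wrong cells in this culture system, and whether the gene acts within them or through their developmental environment is a reasonable question for that follow-up.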